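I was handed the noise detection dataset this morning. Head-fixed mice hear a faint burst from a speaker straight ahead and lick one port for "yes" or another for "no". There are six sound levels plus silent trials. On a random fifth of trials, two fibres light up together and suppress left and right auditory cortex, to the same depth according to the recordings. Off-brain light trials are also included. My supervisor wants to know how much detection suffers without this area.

Could the laser be tilting choices by unbalancing the hemispheres? That worry arises with one-sided silencing, which can favour "no" when contralateral to a stimulus and "yes" when ipsilateral. Reports are mixed, so it needs checking in any such experiment. Here, though, both sides are suppressed equally and together, so I have no imbalance to untangle.

I will make the ordinary comparison of laser-on with laser-off. For each mouse I will fit logistic curves, report slope, intercept and false alarms, and confirm that off-brain light does nothing. The slope loss estimates the sensory contribution.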